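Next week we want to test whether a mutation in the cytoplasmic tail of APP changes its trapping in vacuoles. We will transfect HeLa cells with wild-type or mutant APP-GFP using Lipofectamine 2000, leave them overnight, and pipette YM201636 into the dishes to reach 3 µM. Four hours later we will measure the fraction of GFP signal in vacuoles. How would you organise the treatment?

I would change the direct addition. YM201636 is prone to precipitating in the company of transfection reagents. This is a practical observation without controlled testing behind it, and which products are involved is unsettled, so don't treat Lipofectamine 2000 as safe or rely on the overnight gap.

Instead, make one batch of 3 µM drug in fresh medium untouched by reagent. Aspirate the dishes and rinse each at least three times with complete medium, doing the same for controls. That routine works in transfected HeLa cells. Apply the drug medium and examine every dish for precipitate under the microscope before comparing constructs.

You need that look because APP-GFP collects mildly in vacuoles even at 100 nM over four hours. A dish retaining one thirtieth of your dose would still respond, and unequal losses could pass for an effect of the mutation.

Add a mock-transfected DMSO dish to help you recognise reagent specks. Quantify the dishes that are clear of drug precipitate, and repeat any that are not.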